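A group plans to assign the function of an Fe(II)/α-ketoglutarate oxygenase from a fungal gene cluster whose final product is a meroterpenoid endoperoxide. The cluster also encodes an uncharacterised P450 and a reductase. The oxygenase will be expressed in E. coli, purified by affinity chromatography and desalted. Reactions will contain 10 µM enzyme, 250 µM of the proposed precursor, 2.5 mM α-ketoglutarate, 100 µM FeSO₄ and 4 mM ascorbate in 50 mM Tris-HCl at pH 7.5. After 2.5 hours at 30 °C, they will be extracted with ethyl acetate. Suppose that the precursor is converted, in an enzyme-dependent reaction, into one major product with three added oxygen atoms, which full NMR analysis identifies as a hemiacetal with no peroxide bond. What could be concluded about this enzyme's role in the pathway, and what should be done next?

The tempting reading is that this enzyme makes a hemiacetal, leaving the P450 to form the peroxide. However, NMR identifies only what survived incubation and workup.

Misassignment is unlikely after full NMR analysis, and enzyme dependence excludes simple autoxidation of the precursor. Neither fact shows that the enzyme catalysed the last step. Three added oxygens could reflect successive oxidations, but they also fit incorporation of O₂ as an endoperoxide plus one hydroxylation. Ferrous iron can cleave such a peroxide, and the resulting radicals can rearrange to a carbonyl and an alcohol, which can close to a hemiacetal with the same formula.

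The conditions would allow this. With one site per enzyme, 100 − 10 = 90 µM iron is unbound by protein, against at most 250 µM product. Isomerisation needs only 250/90, or about three, turnovers per iron in 2.5 hours. Ascorbate, at 4,000/250 = 16 equivalents, would help keep the iron ferrous. The cleavage rate is unknown, so this establishes opportunity rather than proof, but tenfold less iron could still suffice catalytically.

The supportable conclusion is that the enzyme accepts and oxygenates the precursor. It remains a candidate endoperoxide synthase, and there is no basis yet for giving that role to the P450. An endoperoxide that rearranged in the assay is the more likely explanation, held with moderate confidence.

The next step is a time course starting within the first minute, using iron-loaded enzyme with no excess iron and minimal ascorbate, with immediate cold extraction and LC-MS. The expected result is an earlier product of the same mass but different retention time. Because mass cannot distinguish the isomers, that product should be isolated for structural analysis, then exposed to iron and ascorbate without enzyme. Conversion to the hemiacetal would identify the original product as an assay artefact.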